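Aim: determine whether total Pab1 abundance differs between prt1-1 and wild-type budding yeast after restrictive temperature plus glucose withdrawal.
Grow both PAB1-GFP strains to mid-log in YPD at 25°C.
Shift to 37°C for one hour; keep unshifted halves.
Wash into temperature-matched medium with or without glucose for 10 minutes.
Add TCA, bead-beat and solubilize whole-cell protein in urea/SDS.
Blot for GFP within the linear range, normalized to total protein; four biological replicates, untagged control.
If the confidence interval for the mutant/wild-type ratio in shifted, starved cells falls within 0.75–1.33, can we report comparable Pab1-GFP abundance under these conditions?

Pab1 is abundant, on the order of a hundred thousand molecules per cell, so the GFP band should stand far above background, and the untagged strain will identify any cross-reacting signal. The protein is also long-lived relative to ten minutes of starvation. The hour at 37°C matters more, because prt1-1 largely stops initiating translation while the wild type may add half again to its protein mass. That could produce a sizable difference per culture, but normalizing to total protein removes the shared growth effect and asks whether Pab1 changes relative to everything else. A ratio near one is plausible, and selective loss would still be visible.

A much larger and faster change is in where Pab1 sits. Heat and glucose withdrawal can move a substantial fraction into granules within minutes, and a cleared native lysate could lose different amounts to the pellet in the two strains. Here, TCA stops metabolism and proteolysis almost immediately, and bead-beating followed by urea/SDS recovers both condensed and soluble protein. Redistribution should therefore not be mistaken for a change in amount. Effects of temperature or cytosolic acidification on GFP fluorescence are also irrelevant to a denaturing blot.

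Saturation could make unequal bands look alike, but working within the linear range excludes that. As for precision, a standard deviation of about 15% among four replicate ratios would give a 95% interval extending roughly 1.25-fold either way. The proposed bounds are thus attainable with careful blotting, while noisier data would widen the interval and fail the criterion rather than falsely suggest equivalence. The tag is shared by both strains, and the claim is explicitly about the tagged protein.

Yes, if the interval falls within 0.75–1.33, report comparable Pab1-GFP abundance relative to total protein in shifted, starved cells, giving the ratio and its interval. The protocol can proceed as written.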